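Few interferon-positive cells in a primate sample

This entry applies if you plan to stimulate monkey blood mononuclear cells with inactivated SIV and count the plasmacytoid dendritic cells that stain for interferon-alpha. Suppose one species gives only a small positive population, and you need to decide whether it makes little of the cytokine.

The response starts early, with mRNA rising several hundredfold within 2 hours in mangabeys and macaques and fading sooner in mangabeys. Brefeldin A traps only cytokine still inside cells. Late addition may reduce staining, and delayed processing may sharply weaken mangabey responses, though neither effect is firmly documented.

Stimulate promptly, add 10 µg/ml brefeldin A at 2 hours, and stain at 18 with unstimulated controls. In several animals, test immediate against 4-hour-delayed processing, blocking at 2, 4 or 8 hours. Accept a deficiency only if fresh cells stain weakly even with the best block.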